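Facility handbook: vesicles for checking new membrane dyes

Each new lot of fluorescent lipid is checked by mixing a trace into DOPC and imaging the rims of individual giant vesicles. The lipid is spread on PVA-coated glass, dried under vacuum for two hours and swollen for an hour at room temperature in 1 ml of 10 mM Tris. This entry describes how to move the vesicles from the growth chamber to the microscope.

Harvesting depends on salt. Near 150 mM NaCl, vesicles remain crowded hemispheres on the PVA and tapping sheds clusters, so saline preparations need sparse lipid and gentle pipetting. This check uses 10 mM Tris alone, where vesicles close into separate spheres. Ordinary tapping is therefore the right choice.

1. Coat the viewing chamber with 3 mg/ml beta-casein for five minutes, because vesicles can rupture on untreated glass.
2. Look at the growth film and then a few micrometers above it to confirm that spheres have formed.
3. Tap the growth chamber lightly. The vesicles are already closed and separate, so this is enough to free them. Sonication would make them smaller and introduce tubules and debris.
4. Carry the suspension over with a cut tip, whose wider opening is easier on large vesicles.
5. Check for single vesicles about 10 to 100 µm across with no visible defects, then image the dye. If they are small or contain tubules, handle the next batch more gently.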